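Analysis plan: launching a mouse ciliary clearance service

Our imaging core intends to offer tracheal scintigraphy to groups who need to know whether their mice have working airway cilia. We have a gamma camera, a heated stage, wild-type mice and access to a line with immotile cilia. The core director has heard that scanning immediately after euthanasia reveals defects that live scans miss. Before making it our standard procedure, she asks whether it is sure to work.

It is a sound default, but it is not guaranteed, because findings are mixed across laboratories. The core will therefore validate it on its own equipment.

The reason to adopt it is that an anesthetized, breathing mouse with immotile cilia can clear a liquid deposit at about 80% of the normal rate. Just after death, that clearance essentially vanishes, whereas normal mice retain most of theirs. A fixed background correction is no substitute. Breathing adds little in normal mice, so the correction would understate their ciliary transport.

Validation will use matched mice aged 8–12 weeks in four groups: wild-type and immotile, each either breathing or euthanized.

1. Euthanize the postmortem groups by ketamine/xylazine overdose, one mouse at a time, just before dosing. For live groups, fix the anesthetic regimen and log breathing rate.
2. Maintain 37°C, use one posture and place alignment markers under the skin.
3. Slowly deliver 150 nL of technetium-99m sulfur colloid (about 10 µCi) through PE-10 tubing to the same spot near the tracheal bifurcation.
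4. Start a 15-minute acquisition within about 30 seconds, keeping the stomach outside the counted region.
5. Compute percent cleared as 100 × (1 − remaining counts/initial counts), and compare group slopes over minutes zero to five.

The outcome will set our policy. Should living immotile mice hardly clear, we will offer live scans. Should euthanized immotile mice still clear, staff will look for a spreading droplet or remaining ciliary motion. Should euthanized wild-type mice slow markedly, staff will address heat loss, delays and cannula damage, and withdraw the postmortem option if that fails.

In all other cases, including requests that arrive before validation, the core will scan immediately after euthanasia and report each client's slopes against matched, euthanized controls.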